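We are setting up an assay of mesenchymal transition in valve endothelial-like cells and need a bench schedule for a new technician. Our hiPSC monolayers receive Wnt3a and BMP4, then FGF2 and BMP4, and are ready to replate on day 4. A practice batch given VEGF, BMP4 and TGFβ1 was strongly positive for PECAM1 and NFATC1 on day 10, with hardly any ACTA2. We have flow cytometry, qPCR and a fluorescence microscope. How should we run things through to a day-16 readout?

Build the schedule around specification with VEGF alone. Your practice recipe can give excellent day-10 staining in cells that lose their endothelial markers by day 16 without any stimulus. BMP4 and TGFβ1 probably start the very transition you want to measure, so the controls move toward the induced wells. Replace that batch unless you can show that it stays stable.

1. On day 4, seed progenitors on Matrigel at 100,000 cells/cm² in E6 containing 100 ng/mL VEGF-165. Include 10 µM Y27632 for the first day only.
2. Renew the E6 and VEGF every other day until day 10, adding no BMP4, TGFβ1 or FGF2.
3. On day 10, measure yield by flow cytometry. Look for close to nine cells in ten positive for each of GATA4, PECAM1 and NFATC1. Save RNA and fixed wells as your baseline.
4. Maintain controls in E6 with 100 ng/mL VEGF until day 16. Do not economize, because lower doses are not known to preserve stability.
5. Over those same days, feed induced wells E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1, without VEGF.
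6. On day 16, compare both groups with the baseline. Accept the protocol only if controls remain cobblestoned, keep PECAM1 and nuclear NFATC1, and show no marked increase in COL1A1, POSTN, CDH2 or TWIST1.
7. Count ACTA2-positive cells, expecting around one in seven in controls and about half after induction.

The recipe has a narrow evidence base that ends at day 16, and findings elsewhere are mixed. Some cultures last several passages before drifting. Have your technician stain spare uninduced wells at intervals and repeat step 6 for every new line. Bear in mind also that these cells are less mature than adult valve endothelium, and that these readouts cannot separate conversion from overgrowth by other cells.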